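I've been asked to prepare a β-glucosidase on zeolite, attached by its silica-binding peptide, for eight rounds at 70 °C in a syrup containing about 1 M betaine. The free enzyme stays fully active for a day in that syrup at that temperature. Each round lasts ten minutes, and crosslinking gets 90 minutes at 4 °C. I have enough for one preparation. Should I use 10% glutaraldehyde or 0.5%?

Most people would worry about the heat, but eighty minutes is little for an enzyme that lasts a day.

What catches my eye is a reversible attachment facing repeated changes of liquid. A hold that suffices during preparation can fail in use, leaving a different surface from the one I think I'm measuring. Thin carbon coatings do this under large doses of ionic liquid, lifting until the droplets sit on bare support. Here betaine would release my enzyme, each decanting would remove some, and I'd record leaching as instability.

So I'll use 10%. I couldn't have deduced that figure, but with this short, cold treatment, under-crosslinking is the bigger risk, and 0.5% leaves about half as much bound activity after elution. Each 5 mg pellet gets 40 µL of 25% stock and 60 µL of pH 6 phosphate, then three washes after crosslinking. I'll give an aliquot three five-minute betaine rinses, beside a pinch kept uncrosslinked, and assay eluates and particles before starting.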